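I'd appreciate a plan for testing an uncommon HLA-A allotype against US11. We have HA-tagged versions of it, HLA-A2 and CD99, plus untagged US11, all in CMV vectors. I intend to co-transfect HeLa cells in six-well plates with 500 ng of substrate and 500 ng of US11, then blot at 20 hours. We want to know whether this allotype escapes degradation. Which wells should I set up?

The natural first try is your equal mix of plasmids, but it can give a false impression of escape. In HeLa, a sensitive class I protein driven by CMV can remain mostly intact while bound to US11. Build lower substrate doses into the first run.

1. Transfect 500, 100 and 25 ng of the allotype, each with and without 500 ng of US11. Bring every well to 1,000 ng with promoterless plasmid.

2. Repeat the layout for HLA-A2, your sensitive control, and for CD99.

3. At 20 hours, calculate the fraction of each HLA protein remaining with US11, and divide by the corresponding CD99 fraction. Greater loss at lower doses means that expression was obscuring sensitivity.

4. At the smallest dose that gives a dependable signal, label for 30 minutes and chase for 0 and 45 minutes.

Base your answer on that low dose. Claim escape only if the allotype persists with demonstrably less protein per cell, HLA-A2 is degraded, and US11 causes no turnover of the allotype in the chase.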